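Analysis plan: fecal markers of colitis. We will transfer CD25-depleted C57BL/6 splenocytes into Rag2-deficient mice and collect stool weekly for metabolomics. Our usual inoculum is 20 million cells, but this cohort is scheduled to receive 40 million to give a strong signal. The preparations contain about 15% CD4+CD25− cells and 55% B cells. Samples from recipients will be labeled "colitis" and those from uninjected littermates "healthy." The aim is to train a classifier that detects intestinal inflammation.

These samples reflect how cells repopulate the host, which depends on absolute numbers. Forty million × 0.15 gives 6 million conventional CD4 cells. Together with B cells and CD25−Foxp3+ cells that escape depletion, that many can rebuild regulation and prevent colitis, despite unchanged proportions. The classifier could then learn engraftment instead of inflammation.

We will therefore keep 20 million splenocytes, supplying 3 million conventional CD4 cells, and assign labels from day 28 histology. Because the threshold is poorly mapped, any higher dose will first be piloted beside our usual one.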